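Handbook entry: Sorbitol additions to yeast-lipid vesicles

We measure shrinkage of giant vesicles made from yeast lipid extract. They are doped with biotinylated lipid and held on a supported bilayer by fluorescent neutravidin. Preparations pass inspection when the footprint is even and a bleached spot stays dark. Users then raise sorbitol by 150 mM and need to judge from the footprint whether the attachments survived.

1. Expect dark holes despite the bleaching result. That test probes thermal motion, whereas water blisters stretch bonds and drive them sideways intact.

2. Compare the pressure jump ΔΠ with c√(k·kBT), using bond density c, stiffness k and thermal energy kBT. Blisters need roughly this much, and 150 mM normally suffices.

3. Outline the footprint in every frame, because it expands by about the blister area. Brightness follows initial area over remaining adhered area, so it may barely change.

4. Search the periphery first. Crowding slows solute and water movement in the gap, keeping holes small and near the edge.

5. Record lipid and linker separately from the first seconds, because a true blister shows a dome above its hole.

6. Integrate background-subtracted linker signal over the adhered area. A constant total supports survival, while loss beyond photobleaching suggests rupture. Check each preparation, since conservation rests on limited evidence.

7. Score early frames separately, because over several to tens of minutes blisters may bud and bonds may really break.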